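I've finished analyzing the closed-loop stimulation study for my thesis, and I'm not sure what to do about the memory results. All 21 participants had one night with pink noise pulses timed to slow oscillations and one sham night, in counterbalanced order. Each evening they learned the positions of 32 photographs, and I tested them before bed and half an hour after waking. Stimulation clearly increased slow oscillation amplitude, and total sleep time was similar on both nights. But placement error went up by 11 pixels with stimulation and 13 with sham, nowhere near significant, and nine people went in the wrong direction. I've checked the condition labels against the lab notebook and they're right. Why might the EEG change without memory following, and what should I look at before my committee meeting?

Most likely nothing went wrong. Boosting slow oscillations without improving memory is a common result, and with 21 people you have 80% power only for effects of about dz = 0.64. Nine reversals are what you'd expect from a small or absent effect. Larger waves may also be insufficient without coupled spindles, and the best known benefits involved word pairs, so they may not extend to locations.

I'd prepare these in order:

1. Put a 95% confidence interval around the paired 2 pixel difference. If it includes a worthwhile benefit, the study is inconclusive. Otherwise, you have evidence against one for accuracy.
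2. Estimate the split-half reliability of overnight change. A few misplaced photographs can dominate 32 trials, so also try median error.
3. Model morning error with condition, evening error, night order and picture set, plus a participant intercept.
4. If the evening test gave no feedback, also report drift, the distance between each photograph's evening and morning placements, excluding evening guesses. After lenient training, people retain their own slightly wrong locations, and even adjusted error can hide their stabilization. Compare conditions only if drift, pooled across nights, is smaller than morning error for most people. It may still show no benefit.
5. Compare fast spindle activity (12 to 15 Hz), its coupling to slow oscillations, and pulse phase. Check power across all NREM sleep, since evoked responses can leave the total unchanged.
6. Count arousals and N3 minutes, because total sleep time hides fragmentation.

Label new analyses exploratory and avoid splitting people into responders. Lead the meeting with the EEG effect and a paired memory plot. If a follow-up comes up, detecting dz = 0.4 takes about 52 people.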